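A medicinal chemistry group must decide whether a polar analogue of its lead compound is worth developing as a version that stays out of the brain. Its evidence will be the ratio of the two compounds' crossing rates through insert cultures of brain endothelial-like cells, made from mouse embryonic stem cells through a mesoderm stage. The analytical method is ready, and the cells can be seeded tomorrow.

The natural first move is to assay at 48 hours, as with many human stem-cell barriers, and trust any leak to cancel in the ratio.

However, parallel routes add. After filter correction, Pe = T + L, where T is passage through cells and L is leakage between them. For similarly sized compounds, the measured ratio is approximately (T₁ + L)/(T₂ + L). As L grows, this approaches one, and a useful analogue looks no different from its parent.

L must therefore be minimized, and it falls as electrical resistance rises. In these cells, resistance more than doubles between days 3 and 7, then holds for several days. Feed daily with 10 µM retinoic acid present, plot (resistance − blank) × area, and assay on the plateau within days 5–10. Use collagen IV (80 µg/mL) with fibronectin (20 µg/mL), because laminin-511 supports only about half the resistance.

Estimate the remaining L with a non-transported marker of similar size. The schedule is established for only one line, so verify it locally, and confirm the compound ranking in vivo.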